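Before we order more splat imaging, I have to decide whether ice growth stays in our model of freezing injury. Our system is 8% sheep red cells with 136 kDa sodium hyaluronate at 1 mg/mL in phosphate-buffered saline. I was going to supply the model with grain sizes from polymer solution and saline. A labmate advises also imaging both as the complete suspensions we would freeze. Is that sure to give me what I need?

Yes, for detecting inhibition in that system. Without the cells, hyaluronate looks inactive, and you would wrongly model it as having no effect on ice. With them, expect grains about 40% smaller than in saline, even though cells alone make no obvious difference.

Stay with the conditions under which this holds. Add 400 μL of washed cells to 5 mL of each solution, retain both cell-free samples, and make at least three independent replicates. Drop 6 μL from about 1.5 m onto a −78 °C slide and anneal at −8 °C for 20 minutes. Use the mean of the ten largest grains per field, comparing hyaluronate plus cells against saline plus cells. Believe a negative only when a known inhibitor succeeds both with and without cells.

The measurement gives you the change in grain size. It does not explain that change or show that it improves survival, and another cell density needs another run. Order all four groups, keep the ice-growth term, and take its grain sizes from the pair containing cells.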